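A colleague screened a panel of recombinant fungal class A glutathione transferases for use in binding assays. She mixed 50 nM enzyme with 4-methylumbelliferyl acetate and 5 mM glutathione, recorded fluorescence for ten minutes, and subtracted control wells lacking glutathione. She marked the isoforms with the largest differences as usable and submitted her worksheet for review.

Repeat the screen, treating the reactions with and without glutathione as separate assays. The subtracted wells may contain real activity, because these proteins can break down the ester by themselves. Glutathione enhances that activity in some isoforms and pushes it below detection in others, so her ranking would reject useful binding reporters. Her differences also include chemical cleavage by glutathione.

Raise the enzyme to 2 µM, use 200 µM ester at pH 8.0, and record for a full hour. Unassisted turnover is of the order of one cycle in ten minutes, which 50 nM protein would barely reveal. From each initial slope, subtract that of an otherwise identical well lacking enzyme. Retain any isoform that is clearly positive in either assay, after verifying that product outnumbers enzyme molecules and that a mock preparation is negative.

Next, fit kcat and Km over 10 to 800 µM ester in both conditions. Glutathione can raise both constants, concealing its effect at a single concentration. Finally, assess binding by adding ligands to the reaction that contains no glutathione.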